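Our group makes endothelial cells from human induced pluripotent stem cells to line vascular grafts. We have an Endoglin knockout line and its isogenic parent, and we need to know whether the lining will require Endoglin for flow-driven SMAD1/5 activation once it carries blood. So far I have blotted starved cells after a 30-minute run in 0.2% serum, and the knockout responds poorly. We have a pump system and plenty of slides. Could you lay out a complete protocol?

Run the deciding comparison in 20% serum without starvation, and harvest at both 30 minutes and 24 hours. A graft will meet abundant BMP9/10, whereas your assay makes them scarce enough for a ligand-capturing protein to seem indispensable.

BMP9 in medium equals the serum fraction times roughly 0.5–15 ng/mL. Against ALK1's half-maximal concentration of about 50 pg/mL, 0.2% falls short, 2% is borderline, and 20% gives 100–3,000 pg/mL. Lots differ, so see whether extra BMP9 still increases the signal.

1. Bring both lines to confluence in M199 with 20% fetal calf serum, endothelial growth supplement and heparin, after confirming that they tolerate it. Use this throughout, including on static slides.
2. Shear at 1 and 30 dyn/cm². Precede long high-shear runs with an hour at 2.5 dyn/cm², followed by 30 minutes each at 5, 10 and 20.
3. Prepare lysates from separate slides at the two times.
4. For a ligand-poor comparison, withdraw serum and supplement for four hours, then shear for 30 minutes in 0.2% serum. Include slides with BMP9 restored, since serum supplies much else.
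5. Duplicate the long runs in medium preincubated for 30 minutes with 50 ng/mL ALK1-Fc. This trap should remove any excess signal driven by BMP9/10.
6. Confirm adaptation at 24 hours. Parental cells under high shear should be aligned, with more KLF2 and less pSMAD1/5 than under low shear. In brief low-serum runs, high shear should instead give more pSMAD1/5.
7. Compare knockout with parent within every condition, and back up the blots with ID3 and EDN1 transcripts.

Call Endoglin necessary only if the knockout still falls short in rich medium. You may well find a normal early response and an elevated late one at both shear levels. That expectation derives from sparse HUVEC knockdown evidence, unverified in vessels, so let your own lines settle it.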